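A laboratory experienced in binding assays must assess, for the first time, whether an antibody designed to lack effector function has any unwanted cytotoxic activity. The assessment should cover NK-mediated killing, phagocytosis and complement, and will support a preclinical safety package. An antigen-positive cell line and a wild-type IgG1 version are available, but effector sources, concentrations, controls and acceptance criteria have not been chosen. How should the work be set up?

Run three separate assays, comparing the candidate with wild-type IgG1, an irrelevant isotype and no antibody. Confirm equivalent target binding, then test eight fivefold dilutions from 100 µg/ml in triplicate, going higher if clinical exposure requires it and lower until wild type returns to baseline.

For NK killing, use overnight-rested cells from at least three donors, including a CD16a 158V/V donor. Start with 10,000 targets per well at 5:1 for four hours, reading death by flow cytometry. Reporter assays are useful backups but measure only receptor activation. Primary cells can be far more sensitive than binding or NK92 assays, so even a deglycosylated antibody that looks silent in both may kill at high doses. Base your claim on primary cells, and avoid using a deglycosylated control as background, which could hide residual killing.

For phagocytosis, differentiate monocytes from three donors in 50 ng/ml M-CSF for seven days. Incubate with pHrodo-labelled targets at 1:1 for two to four hours. Watch this assay closely, because macrophage FcγRI can reveal residual activity.

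For complement, use 25% complement-preserved human serum for two hours, with heat-inactivated serum and detergent lysis controls.

Pilot with wild type, then fix acceptance criteria. Reasonable starting points are spontaneous death below 15%, replicate CVs below 20% and wild-type activity at least 20 percentage points above background. Define a negative as no concentration-dependent response exceeding isotype by three standard deviations. Include wild type at 1% of each dose to demonstrate sensitivity.

Wild type often fails to trigger complement lysis. If so, verify the serum with rituximab on Daudi cells, then try higher-expressing targets or CD55/CD59 blockade, since a negative is otherwise uninformative.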